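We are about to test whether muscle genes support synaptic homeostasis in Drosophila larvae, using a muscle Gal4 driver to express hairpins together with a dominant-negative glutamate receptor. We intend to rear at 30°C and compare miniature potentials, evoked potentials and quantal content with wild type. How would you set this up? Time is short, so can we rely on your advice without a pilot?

Taken at face value, this design would blame your genes for a failure that occurs anyway. Compensation for that receptor is complete at 25°C, partial at 29°C and lost at 30°C. Wild type also misleads, because driver-only larvae have smaller miniatures and higher quantal content, by about half at 30°C and a third at 25°C.

You can adopt the comparisons without a pilot. Rear all groups together, including transgene-only larvae and heterozygous driver controls with a neutral hairpin. Test against the driver, read both amplitudes, and don't require quantal content to differ from wild type too.

The offset is dependable in muscle 6 at 0.5 mM calcium for MHC-Gal4, and for BG57-Gal4 at 30°C. For other drivers or backcrossed stocks, measure it against wild type. Adequate knockdown at 25°C also needs checking, since cooling weakens Gal4.

Use 25°C if expression suffices, and retest warm failures there. Recovery could mean less heat or less expression. Accept a gene only when its defect holds against the driver and receptor impairment alone is compensated at that temperature.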